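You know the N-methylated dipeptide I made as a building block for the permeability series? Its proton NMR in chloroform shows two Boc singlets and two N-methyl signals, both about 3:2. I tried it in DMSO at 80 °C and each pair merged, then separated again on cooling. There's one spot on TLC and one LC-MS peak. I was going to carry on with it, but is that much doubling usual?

Yes, that's entirely usual for a Boc-protected, N-methylated dipeptide, and I'd carry on with it. You're seeing rotamers. An ordinary secondary amide or carbamate strongly prefers one geometry, but methylating the nitrogen brings the cis and trans forms close in energy. They interconvert slowly on the NMR timescale at room temperature, so each gives its own signals, and 3:2 is a typical ratio.

You've also already done the right test. Merging on heating and separating on cooling is what exchanging conformers do, whereas diastereomers from epimerisation would normally keep their separate signals. The single TLC spot and LC-MS peak agree, so there's no reason to repurify. Expect some doubling of the alpha protons and carbon signals too, and a ratio that shifts with solvent.

For the write-up, report the chloroform spectrum as a 3:2 mixture of rotamers, label major and minor signals where they're resolved, and integrate each pair together. Put the 80 °C spectrum in the supporting information. For later members of the series, a room temperature NOESY saves heating and recovering material from DMSO, because at this size exchange peaks have the same phase as the diagonal and ordinary NOEs have the opposite one.

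As the chains get longer or gain more methyl groups, the conformers may also give broad or split HPLC peaks. Running the column at 50 to 60 °C usually sharpens them, or you can collect one peak, let it stand and reinject it to see whether both return.

The thing to watch in your next step is diketopiperazine formation, which the cis amide of an N-methylated dipeptide encourages. If yours is an ester and you're removing the Boc, keep the amine as its salt and add base only once the activated acid is present. If you're extending from the acid end instead, couple at 0 °C with minimal base and preactivation to limit epimerisation.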